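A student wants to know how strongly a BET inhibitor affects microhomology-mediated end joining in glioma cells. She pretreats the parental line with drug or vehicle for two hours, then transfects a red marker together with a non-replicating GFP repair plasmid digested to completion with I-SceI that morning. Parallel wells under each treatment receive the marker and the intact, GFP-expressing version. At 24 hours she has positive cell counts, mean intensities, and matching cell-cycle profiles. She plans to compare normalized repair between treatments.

Green signal arises when a cell takes up the linear plasmid, rejoins it correctly, and expresses the restored gene. Total green fluorescence is therefore roughly proportional to uptake × repaired fraction × GFP expression.

The red marker shares the uptake term, which cancels in the ratio:

F = (green count × mean green intensity) / (red count × mean red intensity).

Let r be the repaired fraction and e the expression of green relative to red under a given treatment. Then F(cut) = r × e and F(intact) = e, giving:

Percent repair = 100 × F(cut)/F(intact).

An extra source of green would spoil this cancellation. That can happen with a chromosomally integrated reporter, where a drug may induce GFP without the nuclease and mask inhibition. Such lines need drug-treated, nuclease-free controls.

Her parental cells carry no integrated reporter, however, and the breaks were made in a tube. That source is absent, so she proceeds as planned, dividing percent repair with drug by percent repair with vehicle. A ratio below one shows reduced plasmid repair and supports, without proving, inhibition at chromosomal breaks.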